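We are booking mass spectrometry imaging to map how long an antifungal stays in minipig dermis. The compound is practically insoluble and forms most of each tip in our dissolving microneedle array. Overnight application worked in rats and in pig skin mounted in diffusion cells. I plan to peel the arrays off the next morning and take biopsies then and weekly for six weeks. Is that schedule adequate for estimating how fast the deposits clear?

Settle the removal time before the biopsy schedule, because there may be almost nothing to image. A deposit forms only after a tip penetrates, hydrates and separates. With mostly insoluble tips, that can take days in a living minipig, even when rats and wet diffusion-cell skin need much less. Blank sections could be mistaken for rapid clearance when the drug actually left on the array.

1. Apply the final array and dressing to live minipigs for 24, 48 and, for example, 72 hours. Confirm insertion depth by imaging if possible.
2. Look for surviving tips under a microscope, and assay arrays, dressings and surface wipes. Load minus residual is only an upper bound on deposition.
3. Assay cleaned application-site biopsies at removal and a few days later, with plasma samples alongside.
4. Select the shortest tolerated period at which tips are gone, residual drug has plateaued and drug persists after removal.

Add biopsies during the first week, since persistence may be much shorter than in rats. Evidence across formulations is sparse, so treat 48 hours as a starting guess.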